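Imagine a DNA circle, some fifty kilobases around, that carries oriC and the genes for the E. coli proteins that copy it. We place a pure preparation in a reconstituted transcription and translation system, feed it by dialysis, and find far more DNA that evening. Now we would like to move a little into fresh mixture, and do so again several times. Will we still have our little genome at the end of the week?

You might predict that smaller, faster circles must take over unless we provide compartments. But ask where they come from. They probably arise when large circles break and rejoin, and a competitor that never forms has no advantage.

So first try crowding. Include 8% (w/v) dextran 200,000 inside and outside the membrane at every passage. This can suppress smaller products and sustain replication for a few dozen doublings at most, as far as we know, although the mechanism remains a hypothesis. Check against dextran-free reactions for at least three passages, and sequence what survives. Longer runs may still need compartments.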